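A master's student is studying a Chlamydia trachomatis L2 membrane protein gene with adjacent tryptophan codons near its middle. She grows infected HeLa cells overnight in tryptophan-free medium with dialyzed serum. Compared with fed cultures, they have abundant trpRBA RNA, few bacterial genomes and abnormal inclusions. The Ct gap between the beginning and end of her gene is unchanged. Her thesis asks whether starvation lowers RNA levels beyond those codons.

Question 1. Most people would first cite the starvation markers and answer no. Why is that premature?

Answer. Those markers can all appear without polarity. Medium withdrawal can raise trpRBA about a hundredfold and cause persistence, yet miss the downstream loss in ytgCR that indolmycin or interferon-gamma produces. A modest shortage probably lifts repression, whereas polarity requires severe loss of charged tRNA. She can report only that medium-only limitation gave no detectable polarity.

Question 2. How should she redesign the experiment?

Answer. The first two steps matter most.

1. Impose harsher starvation with 120 µM indolmycin from 8 to 28 hours after infection. Use tryptophan-free medium, because tryptophan competes with the drug. Run replete and tryptophan-free vehicle controls.
2. Verify that ytgD:ytgA falls relative to controls, remembering that ytgD normally starts at least fivefold lower. Retain indolmycin even if milder treatment shifts this ratio, since operon polarity does not ensure polarity within a gene.
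3. Confirm with interferon-gamma, adjusting dose and timing from the HEp-2 starting point of 0.5 ng/mL.
4. Flank the codons with amplicons of 95–105% efficiency, and compare 2^(Ct5′ − Ct3′) between conditions.
5. Match that spacing in groEL_1, which lacks tryptophan codons, and ompA, which has them but not consecutively. Choose the briefest effective exposure, since ompA may eventually polarize too.
6. To examine Rho, add 25 µg/mL bicyclomycin for the last four hours. Recovery of ytgD:ytgA shows the drug acted.

Question 3. What remains uncertain afterward?

Answer. The treatment difference has thin support from one gene, with no established severity threshold, so she should check ytgCR in her own arms. Her gene may be truly negative, as even three consecutive tryptophan codons do not guarantee polarity. A lowered ratio cannot distinguish termination from decay, failed bicyclomycin rescue does not exclude termination, and implicating the codons requires mutating them.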